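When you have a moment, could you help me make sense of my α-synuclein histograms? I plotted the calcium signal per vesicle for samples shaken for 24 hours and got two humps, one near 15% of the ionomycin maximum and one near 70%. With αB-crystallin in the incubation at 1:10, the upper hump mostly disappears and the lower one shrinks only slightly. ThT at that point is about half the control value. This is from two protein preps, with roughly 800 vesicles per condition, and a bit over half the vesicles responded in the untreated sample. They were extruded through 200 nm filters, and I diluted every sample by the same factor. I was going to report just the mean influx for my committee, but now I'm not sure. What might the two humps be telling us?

My best guess is that the upper hump represents vesicles hit by potent aggregates, which αB-crystallin suppresses or masks, while the lower reflects milder disruption by monomer or small species, or simply background. Halving ThT while losing the upper hump fits that, although the chaperone may just be delaying aggregation.

Two humps needn't mean two species, though. With over half the vesicles responding, some will have taken multiple hits, and reducing the number of active particles would remove those first. A threefold dilution series of the untreated sample is the quickest test. If dilution reproduces the chaperone histogram, fewer particles is explanation enough. If the upper hump stays near 70% and thins roughly in proportion, a distinct potent species is more likely.

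Run buffer, monomer and chaperone alone to identify the lower hump. You can also plot your existing influx values against ionomycin brightness, a rough measure of vesicle size, since smaller vesicles fill more readily. Adding αB-crystallin just before imaging would test masking, and a 48 hour sample would test delay.

For your committee, show the histograms and the fractions of nonresponding, low and high vesicles, with the mean alongside. Keep the two preps separate, since they are your independent replicates.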